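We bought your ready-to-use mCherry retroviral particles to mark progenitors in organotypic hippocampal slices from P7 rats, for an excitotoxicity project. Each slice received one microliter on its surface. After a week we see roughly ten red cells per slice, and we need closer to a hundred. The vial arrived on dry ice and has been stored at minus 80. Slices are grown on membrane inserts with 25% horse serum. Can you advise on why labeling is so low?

The most likely reason is that very little virus is reaching dividing cells. Retroviral particles label only cells that go through mitosis shortly after exposure, and they lose activity within hours at 37°C. A surface drop tends to run off, and many dentate progenitors lie deeper in the slice, beneath a glial layer that builds up during culture.

I would inject directly into the dentate gyrus with a fine glass pipette, placing about 50 to 100 nanoliters at each of two or three sites along the border of the hilus and granule layer. Do this on the day of slicing or the next, because proliferation declines in culture. If you can't inject, apply the drop over the dentate just after plating, with excess liquid removed, and repeat two or three times over 48 hours. Polybrene at about 4 micrograms per ml may help, but check its toxicity with propidium iodide first, since it could confound your excitotoxicity readout.

The next possibility is too low a dose. Check the titer for your lot: at 10^6 units per ml, a microliter holds only a thousand infectious particles, and slices generally need a concentrated stock of around 10^8. Your storage is right, but refreezing costs activity, so make single-use aliquots at the first thaw.

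You may also be missing dim or deep cells, particularly if you are counting live. This is the quickest thing to check, by fixing one existing slice, staining for mCherry and taking a confocal stack. Alongside that, stain another for Ki67 and put a dilution series of virus on dividing NIH 3T3 cells, reading it at 72 hours. Poor 3T3 labeling points to the vial, in which case please contact technical support with the lot number. Good labeling with plentiful Ki67 points to delivery, while sparse Ki67 means you should infect earlier.

If you still fall short, lentivirus will label more cells, although you will need markers such as Sox2 to identify the progenitors.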